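To find proteins that assemble the DNA-unwinding enzyme CMG, worm researchers block its removal and inspect chromosomes later, in mitosis. But enzyme that assembles and never activates can also be gone by then, possibly because it is unstable. Only earlier imaging shows that it was there.

Stem cell screens can similarly miss factors that drive differentiation. Potent factors act within a day, after which their cells divide slowly and die more often. Several days on, neighbours have outgrown them. Both methods can mistake something that came and went for something that barely happened.

**Exercise.**

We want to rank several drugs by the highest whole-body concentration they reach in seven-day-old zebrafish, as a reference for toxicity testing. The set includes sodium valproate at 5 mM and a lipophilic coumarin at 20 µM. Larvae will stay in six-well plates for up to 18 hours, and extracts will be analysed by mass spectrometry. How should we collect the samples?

**Solution.** We need a maximum from somewhere within a long exposure, and losses during that interval can remove what built up early. Internal drug is our counterpart of the bound enzyme or the differentiating cells, and a final harvest would record only what remains. The route of loss differs: these larvae have working livers and kidneys, although metabolism is only a proposed explanation. Drugs that decline most would be ranked too low.

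Internal levels can fall even in an unchanging bath. Valproate may reach just 2.5% of the bath at one hour, then lose about two thirds of that overnight. Not every laboratory finds this, so establish each curve yourself. Collect at 5 and 30 minutes and at 1, 3, 8 and 18 hours, with at least six larvae per pool, on three days. Calibrate in larval matrix for 0.1–10% of the valproate bath, and beyond 100% for the coumarin. Rank by the highest measured level and report its time.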